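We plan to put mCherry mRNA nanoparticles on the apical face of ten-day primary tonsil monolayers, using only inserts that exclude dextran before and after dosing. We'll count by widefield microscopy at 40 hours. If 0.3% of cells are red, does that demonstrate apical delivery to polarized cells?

Most people would ask about leakage to the basal side, which your dextran tests address. But you are also assigning cells to a layer without resolving depth, and such measurements add whatever rests on a layer to the layer itself. Nanoparticles settling onto an oil-water interface, for instance, register on a stiffness probe as a film within it.

Your sediment would be unpolarized cells above the seal. If they accept these particles, they could yield 0.3% with no delivery to polarized cells, so the claim would be premature.

Stain nuclei, ZO-1 and cell borders, and take confocal slices at most 1 µm apart. Check each red cell in both orthogonal planes, and report those joining the junctional belt separately from those on top. The latter might have been expelled after genuine entry, so don't reject them until you have compared unexposed inserts, imaged earlier and searched apical washes for shed positives.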